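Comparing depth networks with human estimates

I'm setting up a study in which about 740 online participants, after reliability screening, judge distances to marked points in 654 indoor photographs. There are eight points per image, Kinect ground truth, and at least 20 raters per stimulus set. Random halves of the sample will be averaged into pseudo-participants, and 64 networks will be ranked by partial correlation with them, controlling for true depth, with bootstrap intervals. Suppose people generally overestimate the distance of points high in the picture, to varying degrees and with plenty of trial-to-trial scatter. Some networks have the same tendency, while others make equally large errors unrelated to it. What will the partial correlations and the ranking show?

Controlling for true depth means correlating what remains of the human and network estimates after each has been regressed on the Kinect values. The question is whether the height bias survives that step and the noise.

Height in a picture is related to distance, so the adjustment will absorb some of the bias. It would remove all of it only if height were almost fully predictable from depth. Indoor scenes contain floors, walls, furniture and ceilings at many heights for the same distance, so plenty should remain.

Averaging roughly ten or more raters per half cuts independent scatter about threefold or better, while preserving a bias that generally points the same way. Differences in its strength simply average to the group's typical tendency. The remaining noise lowers correlations by about the same factor for every network, and the partial correlation between halves shows how reliable the human pattern is. With 5,232 points, bootstrapped by image, a moderate difference should be well resolved.

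Networks sharing the height bias will therefore have positive partial correlations and rank towards the top, highest where that bias makes up most of their residual error. Networks whose equally large errors are unrelated to the human pattern will sit near zero. Close neighbours may swap places across resamples, but the ranking will separate human-like errors from other errors even at equal accuracy.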